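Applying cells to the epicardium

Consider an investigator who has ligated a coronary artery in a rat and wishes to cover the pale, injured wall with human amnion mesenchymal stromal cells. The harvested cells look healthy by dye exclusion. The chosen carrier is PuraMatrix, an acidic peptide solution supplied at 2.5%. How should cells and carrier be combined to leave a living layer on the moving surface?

The peptide should be used without neutralization. In Hanks' balanced salt solution (HBSS), the mixture sits at pH 4–5, which these cells tolerate for an hour. Adjusting the peptide to pH 7 with NaOH increases cell death, probably because compact aggregates form. Dispersing them by sonication restores survival but yields a milky material that is shed within an hour. A cohesive coat apparently has to finish assembling on the tissue.

Aim for 0.8–1.0% final peptide, since thinner gels hold poorly and 1.2% or more reduces viability. Stock volume equals final volume multiplied by target concentration, divided by stock concentration. For 80 µL at 0.9%, take 29 µL of sonicated stock and add 11 µL of 36% sucrose. With the heart exposed, blend this gently with one million cells in 40 µL HBSS and spread it dropwise.

Verify survival against saline at 10 and 60 minutes. Because adhesion to glass can mislead, also verify labeled-cell retention after an hour with the chest closed. Longer holding times and acid-sensitive cells require separate testing.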